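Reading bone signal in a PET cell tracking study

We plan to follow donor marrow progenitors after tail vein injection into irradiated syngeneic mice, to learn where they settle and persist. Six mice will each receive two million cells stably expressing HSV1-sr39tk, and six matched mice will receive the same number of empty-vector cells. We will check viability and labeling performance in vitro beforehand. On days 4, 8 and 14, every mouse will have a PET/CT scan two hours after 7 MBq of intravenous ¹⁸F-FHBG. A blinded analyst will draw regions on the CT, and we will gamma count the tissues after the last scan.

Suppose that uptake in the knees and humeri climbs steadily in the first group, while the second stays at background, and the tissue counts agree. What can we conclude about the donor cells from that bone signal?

Bone is a place to be suspicious of any fluorine-18 signal, because fluoride released from a tracer binds to mineral, especially near active growth plates such as those at the knee and shoulder. Gamma counting would not expose that, since it counts the isotope whatever its chemical form. Your empty-vector mice do address it, though. They receive the same tracer, irradiation and cell dose, so free fluoride should light up their bones too. The same goes for leaky irradiated vessels, or tracer retention by recovering marrow. With those mice at background, none of these is a credible explanation for the climb.

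Could the reporter create a difference without marking living cells? FHBG is retained when the kinase phosphorylates it, which takes ATP and an intact membrane, so debris from dead donor cells should contribute little. Activity cannot accumulate between scans either, because the half-life is under two hours. Agreement with the excised tissues also argues against spillover from the gut or bladder.

The kinase is also a foreign antigen and a suicide enzyme, and FHBG is related to the drugs that exploit it. A tracer dose supplies far too little compound for that kind of killing to be expected, however. Immune rejection should be blunted by irradiation, and both effects would tend to remove signal. They might matter for a decline, but they would not readily produce your result.

The real limit comes from stable expression, which passes the label to daughter cells. A progenitor and its maturing descendants can all trap tracer, so the scan cannot tell you whether the cells at day 14 are still progenitors. Uptake also depends on delivery and enzyme per cell, so twice the signal need not mean twice the cells, and later arrivals from other sites could contribute.

You can conclude with good confidence that living, reporter-expressing donor cells or their descendants have settled in those bones, presumably in the marrow, and are present through day 14. The steady rise most likely reflects expansion of that population, as you would expect in irradiated recipients. I would go ahead as designed and report it as early engraftment at those sites, leaving lasting stem cell persistence as a question that two weeks cannot answer.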